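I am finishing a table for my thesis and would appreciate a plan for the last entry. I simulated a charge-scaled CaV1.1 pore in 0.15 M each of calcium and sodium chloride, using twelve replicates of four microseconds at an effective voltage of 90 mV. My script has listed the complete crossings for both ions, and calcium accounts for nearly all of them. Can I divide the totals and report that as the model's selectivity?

Yes, go ahead. Crossing ratios can badly understate selectivity when sampling is accelerated with effective voltages around 200 mV or more, where the simulated calcium block of sodium can fail. Your runs were at 90 mV, already within the appropriate range, so you need no additional voltage series.

Pool the replicates and divide calcium crossings by sodium crossings. Calculate an exact binomial interval for the calcium share, p, and convert each limit with p/(1 − p). Enter the ratio and interval in your table, along with the voltage and salt concentrations.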